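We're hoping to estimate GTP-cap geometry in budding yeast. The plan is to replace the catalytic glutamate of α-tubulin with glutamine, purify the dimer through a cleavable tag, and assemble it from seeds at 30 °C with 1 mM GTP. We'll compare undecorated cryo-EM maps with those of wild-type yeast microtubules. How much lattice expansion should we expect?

Notice that the same edit will sit at every joint along the structure whose spacing you want. Regular packing can probably turn a minor local misfit into a shift of the entire assembly, so the spacing may reflect the edit as well as the trapped state.

With human α1B/βIII, the equivalent mutant, αE254Q, expands by about 0.8 Å, half the 1.7 Å of the best mimic. It also curves, and outpaces wild type in both growth and nucleation. I would suspect an underestimate in yeast too, but neither the size nor the direction is assured. A small value could leave you claiming a species difference that really belongs to your construct.

Don't accept glutamine alone just because it is the closest substitution. Compare its growth speed and straightness with wild-type yeast tubulin, and make the asparagine mutant too. The human recipe, 20% Q with 80% N, is only a starting point, so titrate afresh, covering 5–30% Q and both pure proteins at fixed total tubulin. Look for straight growth at wild-type speed, then see whether nucleation, persistence length and protofilament number also match. Take your expansion estimate from the preparation that passes those independent tests.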